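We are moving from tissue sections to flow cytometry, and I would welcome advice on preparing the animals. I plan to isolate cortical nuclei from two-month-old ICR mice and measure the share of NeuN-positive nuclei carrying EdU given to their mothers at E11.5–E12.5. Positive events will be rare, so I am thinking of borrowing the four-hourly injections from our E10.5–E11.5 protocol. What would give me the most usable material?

Your material depends first on how many mice live to two months, whichever instrument reads the label. With ICR dams, six EdU injections four hours apart at E10.5–E11.5 allow somewhat more than half the offspring to mature. Inject frequently at E11.5–E12.5, probably even on that identical timetable, and almost all are stillborn or abandoned. Extra pulses meant to boost rare events could leave you nothing to run.

Here is the plan I recommend.

1. Count noon on the day you find the plug as E0.5.
2. Starting at E11.5, give four intraperitoneal injections of 15 mg/kg, six hours apart. This schedule produces adults.
3. If you also want E10.5–E11.5 nuclei, label different dams, and expect to lose roughly two pups in five on their four-hourly schedule.

In the newborn subplate, the four-pulse schedule marks several times more neurons than one pulse at E12.5, but it may still miss cells. Report your positive gate as the share labeled by this schedule, and put the next dams on four injections.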